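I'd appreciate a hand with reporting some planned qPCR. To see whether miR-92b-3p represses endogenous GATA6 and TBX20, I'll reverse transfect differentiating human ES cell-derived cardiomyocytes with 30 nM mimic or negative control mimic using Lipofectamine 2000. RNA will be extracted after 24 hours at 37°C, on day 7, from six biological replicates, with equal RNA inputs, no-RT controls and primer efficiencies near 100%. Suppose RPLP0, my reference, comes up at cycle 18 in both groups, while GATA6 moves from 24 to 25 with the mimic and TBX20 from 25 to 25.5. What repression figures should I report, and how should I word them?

At near 100% efficiency, each cycle represents a doubling, so relative expression is 2^(−ΔΔCt). With RPLP0 constant, GATA6 has a ΔΔCt of 1, giving 0.50 of control, and TBX20 has a ΔΔCt of 0.5, giving 0.71.

Could loading cells with mimic simply depress expression generally? Your control cells receive the same dose of RNA duplex and lipid, so that burden is shared. A uniform fall in transcripts would also cancel on normalization, and RPLP0 holds at cycle 18 from equal input. General suppression is therefore a poor explanation for these shifts.

Report about 50% repression for GATA6 and 29% for TBX20. Calculate the statistics on the six replicates' ΔCt values and convert the confidence limits to fold changes, since the half-cycle shift will depend more on replicate scatter.

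You could write: "At 24 hours after transfection, miR-92b-3p mimic reduced endogenous GATA6 and TBX20 mRNA by approximately 50% and 29%, respectively, relative to negative control mimic (normalized to RPLP0; n = 6 biological replicates)."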